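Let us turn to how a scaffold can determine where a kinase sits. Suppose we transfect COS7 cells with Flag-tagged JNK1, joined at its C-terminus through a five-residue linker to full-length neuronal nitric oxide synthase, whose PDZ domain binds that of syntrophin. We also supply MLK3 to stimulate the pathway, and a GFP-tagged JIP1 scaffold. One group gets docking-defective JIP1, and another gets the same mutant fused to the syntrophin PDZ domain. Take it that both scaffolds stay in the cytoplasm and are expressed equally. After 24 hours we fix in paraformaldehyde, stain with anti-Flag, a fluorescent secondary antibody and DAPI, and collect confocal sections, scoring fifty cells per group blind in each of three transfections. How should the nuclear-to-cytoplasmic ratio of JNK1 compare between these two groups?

The intended logic is that docking-defective JIP1 leaves activated JNK1 free to enter the nucleus, while the syntrophin PDZ version holds it in the cytoplasm. That requires the untethered kinase to be able to get in, so consider what its attachments do. Flag and the linker are negligible. The nNOS PDZ region alone, about 130 residues, would add roughly 15 kDa and might shift the baseline a little, but it would be present in both groups and should leave room for a difference.

Your construct, however, carries the whole synthase, about 160 kDa. With JNK1 that makes over 200 kDa, and nNOS dimerises, giving roughly 400 kDa. This is far too large for appreciable passive passage through nuclear pores. Active import can carry large cargo, but JNK1 has no strong classical localisation signal, and nNOS is itself mainly cytoplasmic or membrane-associated. Some import is possible, but it is unlikely to overcome such a partner.

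The synthase is also an enzyme, and nitric oxide can inhibit JNK1 by S-nitrosylation. That is probably secondary at resting calcium, and would if anything weaken the response to MLK3 further.

I would expect a low and similar nuclear-to-cytoplasmic ratio in both groups, with Flag staining largely outside the DAPI-stained nuclei. The PDZ scaffold may bind the fusion perfectly well, but there will be little nuclear JNK1 for it to remove. Use only nNOS residues 1–130 or so, keeping the β-finger that binds syntrophin, and confirm that this smaller fusion enters the nucleus with MLK3 and mutant JIP1 before comparing scaffolds.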